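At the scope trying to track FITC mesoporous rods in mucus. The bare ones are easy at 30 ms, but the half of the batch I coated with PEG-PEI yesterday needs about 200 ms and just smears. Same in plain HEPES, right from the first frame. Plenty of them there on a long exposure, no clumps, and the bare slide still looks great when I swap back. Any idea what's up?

Most likely the coating itself is dimming the FITC. PEG-PEI can make FITC mesoporous silica roughly 5 to 20 times dimmer even in neutral buffer, so your exposures fit a coating that worked normally. Being dim from the first frame in HEPES, with a good bare control, rules out the mucus, the scope and bleaching during imaging. The mechanism is uncertain, but you can check three possibilities:

- PEI may trap protons and keep the dye's surroundings acidic, despite the HEPES and the positive surface charge. Put a drop of each batch in pH 9 buffer and look straight away. If the gap closes, it's the dye's local pH.
- Densely packed amines beside fluorescein can also quench it directly. Add heparin at about 1 mg/mL to an aliquot to compete for the PEI. If the rods brighten, the dye is still there, though no change is inconclusive.
- Dye loss is possible, especially if the coating solution wasn't neutralised. PEI is basic enough to etch mesoporous silica and release even covalently bound FITC. If you kept yesterday's supernatant or washes, check them under blue light. Strong green supports this, and those rods won't recover.

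To get tracks today, go back to 30 to 50 ms, use 2 by 2 binning, and raise the illumination and gain. Take short movies on fresh fields, since they'll bleach faster. Tracking software can often follow rods that look poor by eye. Record the bare rods at the same frame rate and binning, and image some of each stuck to glass, because the greater position error of dim particles can masquerade as diffusion. Avoid using the 200 ms movies, which will favour the slow and trapped rods.

Afterwards, read both batches at equal silica concentration (490 nm excitation, 520 nm emission), before and after dissolving them by rocking overnight in 1 M NaOH. If the gap closes, the dye was only dimmed, while a remaining gap suggests loss.

For the next batch, adjust the PEG-PEI to about pH 7 before adding the rods, coat for 30 to 60 minutes in the dark, wash promptly and image that day, keeping the washes. That limits dye loss, but expect them still to be dim. If they're too faint to track, label the rods with rhodamine B isothiocyanate, which is more photostable and less sensitive to pH, and check its brightness after coating. To stay with FITC, try less polymer or a thin dye-free silica layer underneath it.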